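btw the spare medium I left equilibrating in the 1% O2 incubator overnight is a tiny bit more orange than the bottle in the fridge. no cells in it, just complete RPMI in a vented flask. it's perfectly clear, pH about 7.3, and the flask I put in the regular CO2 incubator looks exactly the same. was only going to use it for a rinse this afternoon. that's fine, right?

Yes, that's fine, go ahead and use it. Bicarbonate-buffered RPMI loses CO2 in the fridge bottle and drifts alkaline, so the phenol red looks pinker. In the incubator it takes CO2 back up and settles at a slightly more orange colour. A pH of 7.3 is right where it should be, and the matching flask from the regular incubator shows that the low oxygen isn't responsible.

If the rinse is for hypoxic cells, leave the flask in the 1% incubator until you need it, then tighten or seal the cap for the trip, since it starts picking up oxygen as soon as it's out.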